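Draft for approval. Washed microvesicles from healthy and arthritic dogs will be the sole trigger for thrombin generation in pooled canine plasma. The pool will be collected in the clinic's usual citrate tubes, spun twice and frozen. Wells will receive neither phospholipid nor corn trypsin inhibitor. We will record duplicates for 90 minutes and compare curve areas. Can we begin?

Comments. The draft asks a slight stimulus to start a cascade whose natural restraints are intact. Such reactions tend to start late and erratically, and may outlast the recording. Here the likely restraint is tissue factor pathway inhibitor (TFPI). The least active dogs would yield no area, and excluding them would inflate their group's average.

In human plasma, omitting those two additives is insufficient unless TFPI is also blocked. In dogs this is a suspicion, so pilot it:

1. Collect the pool in low-contact-activation citrate tubes, discarding the first, to limit background triggering.
2. Obtain antibodies shown to inhibit canine TFPI.
3. Incubate plasma with them for 15 minutes at 37°C, titrating from the human starting dose of 100 µg/mL.
4. Test healthy-dog vesicles with and without antibody. Adopt a dose that gives finished, repeatable curves while blanks stay flat for 90 minutes.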